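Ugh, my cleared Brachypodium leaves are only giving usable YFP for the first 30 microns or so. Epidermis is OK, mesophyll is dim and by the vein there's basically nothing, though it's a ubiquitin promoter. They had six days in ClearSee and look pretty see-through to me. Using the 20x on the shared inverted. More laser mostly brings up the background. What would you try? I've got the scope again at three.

I'd look at the optics and mounting first. That 20x is probably dry, and focusing from air into cleared tissue costs signal with depth, especially if the leaf is floating above the coverslip or mounted in water.

Before three, remount a piece in fresh ClearSee, gently held flat against a #1.5 coverslip, and vacuum out any trapped air. Ask for a glycerol, silicone or multi-immersion objective, since ClearSee's refractive index is about 1.41. Water immersion is the next best. Adjust any correction collar for the brightest signal at mesophyll depth.

Also bring thin razor cross sections of a cleared leaf and a fresh one, plus wild type if you have it. Image these first, because they put the veins right at the coverslip.

- If the cleared section is bright throughout, the YFP is fine and the problem is the light path. Use the better objective and mount.
- If that section is bright but the intact leaf still fades with immersion, clearing is probably incomplete. Grass leaves can look transparent and still scatter, and leftover chlorophyll emission near 680 nm is a useful clue. Give narrow strips another one to two weeks, changing ClearSee every couple of days.
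- If only the fresh section is bright inside, the fixative probably didn't penetrate. Next time, fix 1 to 2 mm strips in 4% PFA with 0.05% Triton X-100 for one to two hours, cycling the vacuum throughout even if they sink. If that isn't enough, try lightly scraping the surface with a razor first and fixing for three hours. That's a rice method for mClover3, so check it against fresh sections of your leaves.
- If both are dim inside, expression is weaker there, which can happen even with ubiquitin. Try a younger leaf or another line.

For the stacks, excite at 514 nm, collect about 520 to 550 nm, open the pinhole to 1.5 to 2 Airy units and use averaging instead of more power. If you need pictures today, image from each face of the leaf and use the cross sections for the veins, whose thick walls scatter even after good clearing.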